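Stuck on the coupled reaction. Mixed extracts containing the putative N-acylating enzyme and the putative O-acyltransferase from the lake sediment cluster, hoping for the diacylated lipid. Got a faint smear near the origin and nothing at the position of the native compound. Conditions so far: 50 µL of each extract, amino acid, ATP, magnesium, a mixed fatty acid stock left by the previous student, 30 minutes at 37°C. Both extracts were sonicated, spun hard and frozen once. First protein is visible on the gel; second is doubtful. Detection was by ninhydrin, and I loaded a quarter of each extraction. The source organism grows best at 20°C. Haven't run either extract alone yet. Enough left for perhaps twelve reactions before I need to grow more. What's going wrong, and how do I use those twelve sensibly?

My best bet is that your second extract contains little active enzyme. These O-acyltransferases are often membrane associated, so the hard spin may have discarded it. Use the pellet if you kept it, or make fresh lysate cleared at only 5,000 g for ten minutes.

The acyl donor is the next suspect. The diacylated lipid needs a 3-hydroxy chain to provide the hydroxyl for the second step, and the old stock may have none. Also, 37°C may inactivate enzymes from this organism, and ninhydrin is insensitive and misses products with no free amine. The smear could simply be unreacted amino acid.

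I'd work at 20°C for three hours at pH 8, with 1 to 5 mM amino acid. Check the first enzyme's family to choose the donor. If it is GH3-like, use 5 mM ATP, 10 mM magnesium and 10 mM fresh fatty acid sonicated in Triton X-100 (0.05% final). Test palmitate and the 3-hydroxy acid separately, since the hydroxy acid can give a far weaker signal. For OlsB and OlsA types, use about 50 µM 3-hydroxyacyl-ACP for the first step and ordinary acyl-ACP for the second. CoA esters are easier to obtain, but may work poorly. Spend the reactions in stages:

1. Use four on the first extract: with the hydroxy donor, with palmitate (your old mixture if OlsB type), without amino acid, and boiled. Look for the monoacyl product by LC-MS, and stop here if there is none.
2. If that works, use four with the hydroxy donor, plus acyl-ACP for an OlsA type: the first extract plus the second supernatant, the first plus the second pellet or fresh lysate, that membrane material alone, and the first plus empty vector membranes. The last matters because host acyltransferases may contribute.
3. Keep four to repeat the best condition with its control and to try overnight incubation.

Before spending any, run the amino acid and a dilution series of native lipid on TLC to check the smear and your detection limit, and blot the second extract if it is tagged. Without LC-MS, use radiolabelled amino acid at about 35 µM and load the whole extraction.

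If the first step stays blank, coexpress both genes at 18 to 20°C and analyse whole cell lipids, letting the host supply acyl-ACP. For a GH3-like enzyme, vary chain length and amino acid in fresh lysate first, since cells can be blank even when it is active.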